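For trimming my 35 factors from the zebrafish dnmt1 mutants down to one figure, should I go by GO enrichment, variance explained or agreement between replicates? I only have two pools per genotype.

Go by agreement between replicates first. Keep factors where both mutant pools differ in usage from both wild-type pools in the same direction, then rank them by how large that difference is relative to the gap within genotypes. Variance explained tends to favor cell identity or technical effects, and GO enrichment favors well-annotated processes, so use the first to break ties and the second for labels.

Show about six to eight factors, with each pool as its own point and the top genes alongside, and put all 35 in the supplement. With two pools, some will agree by chance, so report effect sizes without p-values and favor factors that survive rerunning with different seeds. If these are single-cell data, compare within cell types, since tissue loss in dnmt1 mutants can masquerade as altered expression. A reproducible factor without GO terms might reflect cells derepressing different genes, though that's untested for dnmt1. Before dropping it or calling it a state, check whether its top genes are coexpressed in high-usage cells of similar depth.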